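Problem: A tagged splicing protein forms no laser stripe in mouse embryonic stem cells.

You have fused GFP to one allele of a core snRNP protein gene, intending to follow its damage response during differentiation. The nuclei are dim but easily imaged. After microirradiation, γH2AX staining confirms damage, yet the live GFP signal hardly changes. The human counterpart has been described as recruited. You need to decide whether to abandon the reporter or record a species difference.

Likely cause: A single tagged allele supplies no surplus protein. Most of a core snRNP subunit may be committed to splicing, with little able to reach a track within minutes. Because unsaturated binding scales roughly with the product of site number, affinity and free fraction, a sound reporter can look unresponsive. Comparing it with overexpressed human protein could create a false species difference.

What to do: The decisive test is whether making more protein available uncovers a stripe.

1. Find out how strongly the human construct was expressed. Transfect your cells to reach about two to four times the reporter's level, and note each nucleus's starting intensity.

2. Treat separate reporter dishes with vehicle, the transcription inhibitor DRB at 50 μM, or the splicing inhibitor spliceostatin A at 100 nM. Allow about an hour. Day-long exposure can lower RAD51 and other repair proteins.

3. Keep laser settings fixed and record from the moment of damage. After background subtraction, calculate R = (track now/track before)/(nucleus now/nucleus before). Set a noise band around one from unirradiated regions. Score values above it as recruitment and below it as exclusion. Confirm that unfused GFP does not accumulate.

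4. Read the conditions together. Stripes with extra expression and with each inhibitor point toward a small free pool. Bleach undamaged nuclei to see whether the drugs hasten recovery. Greater mobility with weaker recruitment at matched damage instead favors binding sites that require transcription.

5. Repeat for every subunit of interest. In human cells, inhibition reveals SNRPA1 recruitment but increases the exclusion of its U2 partner SF3A3.

Limits: This explanation comes from one recruited protein in one human cell type, so it remains a hypothesis in mouse cells until you run these checks. Report any induced stripe with its conditions, because it does not show that the protein accumulates in unperturbed stem cells.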